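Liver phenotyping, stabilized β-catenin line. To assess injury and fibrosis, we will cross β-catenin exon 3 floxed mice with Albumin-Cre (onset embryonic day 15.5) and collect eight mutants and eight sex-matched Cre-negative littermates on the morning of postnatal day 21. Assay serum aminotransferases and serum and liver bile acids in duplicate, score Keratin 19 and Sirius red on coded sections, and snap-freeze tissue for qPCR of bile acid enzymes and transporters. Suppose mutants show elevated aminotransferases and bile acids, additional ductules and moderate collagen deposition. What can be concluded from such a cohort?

Let's follow the bile acids. Hepatocytes make them and export them into canaliculi, ducts carry them to the gut, and the ileum returns most of them for hepatic uptake. Serum levels could rise through recent feeding or poor reuptake without any retention in the liver. Morning collection of littermates limits the feeding difference, however, and neither explanation readily gives us raised liver bile acids together with aminotransferase release, extra ductules and collagen. Our homogenate does pool cellular and ductal bile, so it shows accumulation without locating the hold-up.

Next we ask whether that route was built normally. Albumin-Cre acts while the ducts are forming and can recombine in precursors of both hepatocytes and cholangiocytes. Stabilized β-catenin will also disturb zonation as the liver matures, so some developmental contribution is quite plausible. That would matter greatly if we claimed a direct action in adult hepatocytes. Our aim, though, is to establish whether this line develops injury and fibrosis. Altered maturation would be one route from the mutation to that outcome, and the injury would be just as real.

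Finally, we follow the tissue onto the slide and into the tube. Young livers are still remodeling their ducts, but age-matched littermates supply that baseline, and a simple delay would hardly explain both enzyme leakage and moderate collagen deposition. The qPCR averages over all cells, and its changes may be causes or responses. Low Cyp7a1 with increased basolateral exporters would suggest adaptation to retention, while high Cyp7a1 would suggest that overproduction contributes.

We can conclude that stabilizing β-catenin in the liver from late fetal life causes injury with a cholestatic pattern, ductular reaction and moderate fibrosis by day 21. The cohort suits that purpose as planned. Adult, hepatocyte-restricted induction would be needed only to ask whether the same disease arises independently of development.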